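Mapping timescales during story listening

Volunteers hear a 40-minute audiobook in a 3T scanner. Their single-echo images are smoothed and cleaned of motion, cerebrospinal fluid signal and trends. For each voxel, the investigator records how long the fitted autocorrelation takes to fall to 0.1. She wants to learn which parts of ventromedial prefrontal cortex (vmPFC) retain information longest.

Adjust the map for temporal signal-to-noise ratio (tSNR), and interpret only what reappears in an independent acquisition. To obtain tSNR, divide each voxel's mean, saved before denoising, by its temporal standard deviation. Fit decay time = α + β·tSNR across voxels and keep the residuals. Fit a second dataset separately, preferably from another scanner, and correlate the two residual maps.

Intuition says that dropout adds white noise, which shortens autocorrelation and makes a long estimate conservative. In smoothed, conventionally denoised data, expect the reverse. The vmPFC voxels with the worst signal tend to decay most slowly, and tSNR can account for about half the variance in the map. One untested explanation is that smoothing removes much of the thermal noise while sparing slow disturbances near the sinuses.

Laboratories do not all find this relationship, so plot decay time against tSNR in your own images. Agreement between residual maps shows reproducible structure beyond tSNR, although it cannot establish a neural source, because artifacts follow anatomy too.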